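A hasty reader assumes that a peptide which dissolves well will still dissolve once it is labelled for a binding assay. It may instead become insoluble, even with the dye far from its binding motif. The reason is unknown.

Similarly, a probe that crosslinks a small molecule to its RNA targets may seem unselective when a built-in capture tag is responsible. The tag or its linker probably binds RNA weakly, bringing down enough bystanders to conceal the target.

The shared pattern is that a labelled molecule has properties of its own, which are easily credited to the unlabelled one.

Worked case.

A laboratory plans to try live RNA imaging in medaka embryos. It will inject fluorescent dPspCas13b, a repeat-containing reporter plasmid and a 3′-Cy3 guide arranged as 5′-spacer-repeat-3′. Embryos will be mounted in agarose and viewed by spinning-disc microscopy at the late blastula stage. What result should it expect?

The guide is the carrier, as the peptide and probe were, but the danger here is a lost interaction. Its dye adjoins the repeat that the protein recognises. In zebrafish this placement can abolish labelling, probably by interfering with folding or recognition. Suspect the same in medaka, where empty nuclei might be blamed on the species.

Dyes and stabilising groups belong on the free spacer end, with the repeat left native. The laboratory should order 5′-Cy3-spacer-repeat-3′-OH and start with 8.4 µM guide and 5.6 µM protein. Because the benefit in medaka is unconfirmed, it should compare both placements with unmodified and non-targeting guides. If the suspicion holds, the 5′ version should give protein-channel puncta, verifiable by single-molecule FISH, while the 3′ version gives none.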